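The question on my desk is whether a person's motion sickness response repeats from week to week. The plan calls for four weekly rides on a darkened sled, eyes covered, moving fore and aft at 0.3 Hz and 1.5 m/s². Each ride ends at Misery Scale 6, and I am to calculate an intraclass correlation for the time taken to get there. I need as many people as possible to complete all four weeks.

I need to write vomiting into the consent form, the room setup and the analysis plan before recruiting. Over a series of rides like these, about a quarter of people retch or vomit at some point, no more than 30 seconds after reporting 6. Planning only for mild nausea would leave them unwarned, and if they then withdrew, my correlation would describe only those willing to return.

That fraction counts people across visits. Lacking a dependable figure per ride, I'll stock bags and allow cleaning time for one ride in four. I'll log episodes and withdrawals beside the stopping times.

I also need 6 to mean the same thing every week. In a pilot I'll define it as the first mild nausea, supply an independent stop control, and add a yes/no nausea prompt to each rating. After five minutes of observation, I'll ask when nausea began and how intense it was at stopping. If it long preceded 6 or was already strong, I'll retrain and try stopping at any nausea, without counting on that to prevent vomiting.

Otherwise I'll fix the endpoint at 6 for all four weeks, with supplies ready at every ride.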